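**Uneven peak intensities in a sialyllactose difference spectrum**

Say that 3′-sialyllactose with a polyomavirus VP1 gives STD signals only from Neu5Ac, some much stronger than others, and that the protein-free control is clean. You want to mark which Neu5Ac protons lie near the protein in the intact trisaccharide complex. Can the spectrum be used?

Yes. Trouble arises when silent sugars are declared unnecessary. New Jersey polyomavirus VP1 gives this pattern without detectably binding Neu5Ac methyl glycoside at 2 mM, so claims that one sugar suffices call for glycoside and linkage-isomer tests.

Your question concerns only signals that are present, in the whole glycan, and needs neither test. Divide each difference intensity by its reference intensity and scale the largest ratio to 100%, preferably using short saturation times to limit relaxation bias. Mark the responding Neu5Ac protons as close to the protein.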